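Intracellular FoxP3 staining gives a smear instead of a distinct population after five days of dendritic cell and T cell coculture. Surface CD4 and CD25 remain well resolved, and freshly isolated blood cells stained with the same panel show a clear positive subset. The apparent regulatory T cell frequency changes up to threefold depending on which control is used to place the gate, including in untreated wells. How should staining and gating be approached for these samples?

The smear is probably real, because activated conventional human T cells express intermediate FoxP3 and CD25. Dead cells and higher background in blasts add to it.

1. Use a fixable viability dye, Fc block and a transcription factor buffer kit. Block with 2% serum after permeabilisation and titrate the antibody on day five cells.
2. Gate live, single CD3+ CD4+ cells, excluding CD11c+ dendritic cells.
3. Set a FoxP3-high gate above CD25-depleted responders cocultured in parallel, and hold it across treatments. FMO and isotype controls cannot define this boundary.
4. Add CD127 and Helios, report FoxP3 median intensity too, and check that treatment effects survive moving the gate.

If no distinct subset emerges, report FoxP3-high cells, and confirm regulatory identity by suppression assay or TSDR demethylation.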